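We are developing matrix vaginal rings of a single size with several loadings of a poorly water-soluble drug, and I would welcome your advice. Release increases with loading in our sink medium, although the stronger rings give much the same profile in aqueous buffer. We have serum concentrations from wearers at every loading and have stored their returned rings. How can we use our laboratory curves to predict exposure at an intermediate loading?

The detail that matters is that your stronger rings coincide in buffer. The vagina contains only about 0.5–0.75 mL of fluid, and it too may saturate despite ongoing absorption. Above a threshold loading, delivery then depends on removal of dissolved drug, so scaling by sink release or the square root of loading will overpredict it.

1. Assay the returned rings and subtract residual drug from initial content. Look for rings that stay mostly full, release far less than in sink medium, and lose similar masses at two or more loadings. Buffer overlap alone could just reflect a closed vessel.

2. Describe each cumulative sink curve with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B is loading minus both. Include samples from the first eight hours to define the burst.

3. Fix those amounts and replace the rates with α/(1 + γ) and β/(1 + γ). Find the γ that gives the mean mass released at removal, separately for every loading. This is the crucial step, because γ must rise with loading to reproduce a plateau.

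4. Fit γ against loading, perhaps with a quadratic, and apply the interpolated value to the new ring's sink curve. Do not extrapolate.

5. Use the slowed release rate as input to a population pharmacokinetic model. Give burst and sustained release separate absorption rates, put log-normal variability on γ, and fit serum levels and individual released masses jointly.

6. Leave out an intermediate loading, refit and predict it. Aim for errors within 10% for area under the curve and peak concentration.

Support for this approach is narrow, and saturation has been inferred without direct measurement, so take that last check seriously, especially for peaks. Recalibrate if the drug, polymer or dimensions change, and remember that loading still matters near depletion. Retain your sink test for batch control.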